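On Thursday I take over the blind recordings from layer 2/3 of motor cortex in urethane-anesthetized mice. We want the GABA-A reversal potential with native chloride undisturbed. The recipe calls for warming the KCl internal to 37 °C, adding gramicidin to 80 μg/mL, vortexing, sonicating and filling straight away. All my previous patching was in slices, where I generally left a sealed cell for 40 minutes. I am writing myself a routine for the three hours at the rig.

The habit I need to lose is that 40-minute wait. With gramicidin this strong, warm and fresh, a good patch in vivo should drop from around a gigaohm to tens of megaohms inside 10 minutes. One that hasn't reached 100 MΩ by then is said never to become usable, so I would be throwing away half an hour on each dud.

I'll start a stopwatch at the gigaseal and apply a −10 mV step every 30 seconds. Dividing 10 by the transient's peak in nA gives series resistance in MΩ, so I am looking for a peak that steadies above 0.1 nA. If it falls short at 10 minutes, I pull out and fill another pipette, however tempting the drift looks.

A quick drop needn't mean rupture. I'll judge that by whether the reversal potential jumps toward 0 mV and stays there.

The deadline is only a working rule, so I'll graph failures as well as successes. Frequent failures will send me back to remake the solution. If good cells barely make it, I'll follow a few stragglers before changing the limit.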